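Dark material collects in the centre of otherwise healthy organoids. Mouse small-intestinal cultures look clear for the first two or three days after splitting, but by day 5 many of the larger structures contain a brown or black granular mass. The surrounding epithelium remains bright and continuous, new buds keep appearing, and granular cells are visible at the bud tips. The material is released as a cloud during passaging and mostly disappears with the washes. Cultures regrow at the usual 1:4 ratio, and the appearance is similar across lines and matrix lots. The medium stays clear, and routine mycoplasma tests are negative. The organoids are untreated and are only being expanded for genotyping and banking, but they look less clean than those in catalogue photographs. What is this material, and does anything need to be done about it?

That is shed epithelial cells mixed with mucus and other secretions, and it's entirely normal. The intestinal lining turns over every three to five days. In the mouse, the spent cells are carried away, but in an organoid they collect in the closed lumen, where they scatter light and look brown or black. The granular cells at the bud tips are Paneth cells, another sign of a healthy culture.

Nothing needs fixing, so go ahead with genotyping and banking. Catalogue photographs tend to show young or selected organoids. Keep splitting every five to seven days, before the largest ones become packed and burst. You'd only need to investigate if the epithelium itself turned dark or ragged, budding stopped, or regrowth fell off.

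For the best recovery from frozen stocks, harvest about three days after a split, while the organoids are growing quickly and carry little debris.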